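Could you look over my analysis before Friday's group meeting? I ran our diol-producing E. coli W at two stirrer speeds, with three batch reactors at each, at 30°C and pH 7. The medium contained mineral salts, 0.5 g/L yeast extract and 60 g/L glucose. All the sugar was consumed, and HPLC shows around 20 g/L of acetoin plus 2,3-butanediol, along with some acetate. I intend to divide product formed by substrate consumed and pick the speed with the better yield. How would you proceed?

Your calculation suits these runs. Yeast extract confuses a yield when it is plentiful relative to the product, as when cells receive several grams per liter to help them grow on acetate and make only a little diol. That situation calls for a different medium. You have about forty times as much product as extract, so even gram-for-gram conversion would explain only a few percent. Keep your medium and analyze the data you have.

1. Convert concentrations to masses, allowing for base additions and withdrawn samples.

2. Add acetoin and butanediol together, because oxygen supply shifts the balance between them.

3. For each reactor, divide total diols formed by glucose consumed. You should get about a third of a gram per gram, against a ceiling near one half.

4. Plot all six yields and give the difference between speeds with its confidence interval.

5. Show productivity and acetate formation alongside the yields.

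Choose the speed with the higher yield if the difference is clear. Otherwise, let run time and power use decide.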